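# Compare cleavage plateaus before calling a topoisomerase variant drug-sensitive

A topoisomerase variant can resist a poison, a drug that traps the enzyme on cleaved DNA, while looking sensitive by the usual potency measures. With gepotidacin, a variant of purified *E. coli* gyrase shows no rise in the fitted concentrations giving half-maximal catalytic inhibition (IC50) or half-maximal cleavage (CC50), yet its maximal drug-induced cleavage falls roughly eightfold. Cells carrying it resist gepotidacin, but only when the drug's other target, topoisomerase IV, is also resistant. Judging this enzyme by IC50 and CC50 alone gives the wrong call.

CC50 is defined relative to each enzyme's own plateau, so it says nothing about how much DNA is broken. A curve that barely leaves the baseline can still have a low midpoint, and that midpoint is poorly constrained. Scaling each curve to its own maximum hides the loss. A normal IC50 does not fill the gap, because it measures inhibition of catalysis rather than cleavage.

The likely reason for resistance is that the drug traps fewer cleavage complexes, although a less active enzyme or preparation could explain part of the low plateau. Either way, compare plateaus, because they flag a variant that the midpoints miss.

- Titrate wild type and variant to saturation at equal enzyme concentrations, including a drug-free lane. For gyrase with gepotidacin, workable conditions are 100 nM holoenzyme, 10 nM negatively supercoiled plasmid and 0–25 μM drug for 20 minutes at 37 °C.
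- Express cleaved DNA as a percentage of input. Score nicked plasmid for gepotidacin, which induces only single-stranded breaks, and linear plasmid for ciprofloxacin, which induces mainly double-stranded breaks.
- Subtract each enzyme's own drug-free baseline, and report the net plateau alongside IC50 and CC50.

If the plateau is low, a sensible extra control is to compare net cleavage at saturating drug with the two enzymes matched for drug-free catalytic activity. A gap that remains argues against a merely weak preparation.

With ciprofloxacin, the same variant also keeps a low IC50, cleaves less and makes cells less susceptible. Whether the pattern extends to other species, human enzymes or other poisons isn't established. Nor is it established how far the plateau must fall to make cells resistant. The usual approach is fine for flagging a variant whose IC50 is clearly raised, and the cleavage criterion does not apply to purely catalytic inhibitors.

By default, call an enzyme sensitive only when both potency and net plateau are largely preserved, and treat a collapsed plateau as evidence for resistance. If you have only normal midpoints, get the plateaus before deciding.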